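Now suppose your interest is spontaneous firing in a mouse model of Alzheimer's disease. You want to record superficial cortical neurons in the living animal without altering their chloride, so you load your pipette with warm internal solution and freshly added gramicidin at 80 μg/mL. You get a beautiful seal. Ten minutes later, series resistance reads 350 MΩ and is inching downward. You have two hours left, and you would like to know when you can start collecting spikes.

You will probably collect them from another cell. Slice work teaches you to wait 30–60 minutes, but with this preparation, good patches open in about ten. Those still above 100 MΩ reportedly never get there, so staying throws away another 20–50 minutes.

Time every seal, step by −10 mV, and divide ten by the peak nanoamps to get megohms. If you are over a hundred at ten minutes, fetch a new pipette. This is one laboratory's rule of thumb, and diseased cortex could differ, so plot your first attempts and test longer waits if successes barely make it.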